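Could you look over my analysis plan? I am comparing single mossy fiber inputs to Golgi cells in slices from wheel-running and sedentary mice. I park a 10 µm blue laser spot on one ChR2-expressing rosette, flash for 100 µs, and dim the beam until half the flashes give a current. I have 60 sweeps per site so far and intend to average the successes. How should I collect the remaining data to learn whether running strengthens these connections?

Change how you set the light first. A barely activated rosette can release about one vesicle, probably because slow depolarization limits calcium entry. Your successes could therefore understate strength two- to threefold and conceal a group difference.

1. At every rosette, increase energy (power × duration) from below threshold, taking 80–100 sweeps per level.
2. Detect events for at least 10 ms after each flash. Plot failures, success amplitude, latency and latency SD separately.
3. Work at the lowest energy where amplitude and failures have both leveled off and timing is tight. Expect roughly 1–2 ms latency and 0.1–0.2 ms jitter, with some failures remaining.
4. Let the small spot provide isolation. At working energy, move it in 2 µm steps and confirm that responses disappear within about one diameter. Distrust a second amplitude step.
5. Verify TTX block, although this cannot prove normal release.

Compare only plateau amplitudes between groups. Not every lab sees undersized threshold responses, so check yours against miniature and electrically evoked currents before reusing the existing sweeps.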